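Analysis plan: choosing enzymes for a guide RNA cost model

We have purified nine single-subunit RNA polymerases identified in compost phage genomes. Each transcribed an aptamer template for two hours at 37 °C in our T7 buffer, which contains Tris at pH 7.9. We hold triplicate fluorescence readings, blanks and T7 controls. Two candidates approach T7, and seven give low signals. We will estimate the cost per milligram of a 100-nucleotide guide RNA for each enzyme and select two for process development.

Remeasure all nine enzymes at pH 6.5 before any yield enters the cost model. Polymerases mined from phage genomes can peak sharply there, and T7 buffer can understate their output roughly two- to sixfold. That would inflate their reaction cost per milligram by the same factor. Going down only to pH 7.0 could miss most of the gain.

1. We will check each promoter against a consensus of motifs upstream of several genes in its own genome, since a fixed window before the capsid gene can truncate it.

2. We will run candidates and T7 at pH 6.5 and 7.5 at 37 °C, adding 6.0 and 8.0 if protein allows. Cooler reactions will take priority only where a phage's origin suggests them.

3. We will use 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0, because Tris buffers poorly below 7. We will measure pH at reaction temperature with NTPs and magnesium present, and compare two buffers at one pH.

4. Weak but active enzymes will be titrated from pH 6 to 9 in half units, extending the range if an endpoint wins. Promoter, temperature and magnesium will be refined afterward.

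5. Samples will be diluted into one neutral dye buffer, since pH affects the reporter. Each score will be the candidate's best blank-subtracted signal divided by T7's best.

6. The leaders will transcribe the actual guide. We will multiply purified RNA mass by the full-length fraction on a denaturing gel to obtain usable yield. If double-stranded RNA matters to users, we will compare that too, including T7 at matched pH.

Selection will rest on reaction cost divided by usable milligrams. Evidence for acidic optima is limited, so each enzyme's own measurements will decide its yield, with no assumed correction. If production later requires a fixed pH, we will rerank there.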